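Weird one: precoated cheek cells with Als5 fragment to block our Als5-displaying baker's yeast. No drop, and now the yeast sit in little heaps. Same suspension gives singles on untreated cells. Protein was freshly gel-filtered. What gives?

Your fragment is probably sticking to the cheek cells and then recruiting yeast through Als5 self-association. Als5 has an amyloid-forming segment in its threonine-rich T region, and its Ig-like region can also bind peptides on other Als molecules. Gel filtration removes existing aggregates but won't stop new ones forming on a surface. Singles on untreated cells argue against a clumpy inoculum.

Check whether your construct includes the T region, then put empty-vector yeast on coated cells. If they stay off, the heaps need displayed Als5. To test bridging directly, see whether fragment immobilised on plastic captures only the Als5 yeast. Also mix fragment with Als5 yeast without cheek cells: clumping there means carryover could contribute, so wash more thoroughly. Thioflavin T-bright heaps that are reduced by Congo red would support amyloid, though both dyes need yeast-only controls because they can bind cell walls.

The best fix is a fragment containing just the Ig-like region, or one with the amyloid-disrupting V326N substitution. Titrate it from about 0.1 to 10 µM. If yours already lacks the T region, or heaps persist, block the yeast instead with a known Als5-binding peptide or Fab fragments against the binding region. You could also precoat with an unrelated adhesin domain that shares the host ligand, if you have one, alongside an equimolar nonbinding control. Other Als proteins may bridge too.

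Count each heap as one attachment event and record its size separately, since total yeast counts could be hiding real blocking.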